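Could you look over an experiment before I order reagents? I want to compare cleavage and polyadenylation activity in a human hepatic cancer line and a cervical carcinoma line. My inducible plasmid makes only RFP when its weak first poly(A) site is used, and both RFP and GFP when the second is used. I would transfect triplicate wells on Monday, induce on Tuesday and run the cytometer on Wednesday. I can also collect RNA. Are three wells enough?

Three wells matter less than how the reporter gets into the cells. Transient delivery makes HepG2 and HeLa look more alike than they are, and extra wells would only measure that reduced gap more precisely. Your lines are of the same kind, so integrate the construct.

Put it in a piggyBac vector with hygromycin resistance and co-transfect with transposase. One workable schedule is to add 400 µg/mL hygromycin B the next day and select for at least four days, until a no-transposase control has died. Make your three replicates independent pools, and prepare pools lacking the first site in both lines. Induce for 24 hours, then compare log2(RFP/GFP) in live, double-positive cells. The higher line uses the first site more.

Use your RNA to measure endogenous isoform ratios, comparing direction only, since the reporter gap need not match theirs in size. I would change my mind about needing pools if transient wells separated your pair clearly and in the same direction as that RNA. Without such a result, spend Monday starting the integration.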